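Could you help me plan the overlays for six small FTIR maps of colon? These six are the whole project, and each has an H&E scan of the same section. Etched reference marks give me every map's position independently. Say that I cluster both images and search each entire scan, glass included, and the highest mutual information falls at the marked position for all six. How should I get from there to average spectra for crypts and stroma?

Mutual information measures how well one image's labels predict the other's, without regard to what the labels mean. Tissue lying on glass can therefore count as agreement. When a small clustered infrared map is sought across a whole stained slide, the score tends to peak in large background areas, and restricted mutual information, which penalizes tissue–background pairings, is a workable response.

In your case, the glass was available to every search, and each maximum still landed where the etched marks put it. Those six maps are all you need to place, so plain mutual information has done the job. Proceed as follows.

1. Save the winning transform for each map, along with the pixel sizes and clustering settings that produced it.

2. Outline crypts and stroma on the full-resolution H&E scan within each map's footprint. Draw from the histology alone, so that the spectra do not influence the categories.

3. Convert the outlines to the coordinates of the scan used in the search, allowing for any resizing. Then use the saved transform, inverted if it runs from infrared to H&E, to bring them onto the infrared grid.

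4. Assign labels by nearest-neighbor sampling. Interpolating between category numbers would create meaningless values.

5. Leave out background pixels and those straddling an outline, since boundary spectra mix the two compartments.

6. Apply your normal spectral preprocessing, and average the crypt and stroma pixels separately within each map. Record how many pixels contribute to each mean.

7. Compare the compartments within each specimen, treating specimens as the replicates.

Keep the six placements you have, and start drawing the outlines.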